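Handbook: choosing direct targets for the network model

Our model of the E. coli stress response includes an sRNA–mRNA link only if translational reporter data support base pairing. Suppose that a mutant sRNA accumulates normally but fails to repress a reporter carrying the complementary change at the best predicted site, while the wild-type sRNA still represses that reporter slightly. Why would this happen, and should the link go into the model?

Direct pairing can give this pattern. It does for one overexpressed OxyS mutant, whose rescue on nusG reporters requires changing two sites. Both probably pair, although the second change might instead correct misfolding. For other links:

1. Search nearby, including upstream, for another match to the mutated segment, since one repair may be insufficient.
2. Compensate the matches singly and together, because rescue may require both.
3. Assay these and the unaltered reporter with each sRNA, against their own empty-vector baselines, because mutations can shift expression.
4. Include the link if any altered reporter switches from wild-type-only to mutant-only repression. Otherwise, list it as unresolved.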